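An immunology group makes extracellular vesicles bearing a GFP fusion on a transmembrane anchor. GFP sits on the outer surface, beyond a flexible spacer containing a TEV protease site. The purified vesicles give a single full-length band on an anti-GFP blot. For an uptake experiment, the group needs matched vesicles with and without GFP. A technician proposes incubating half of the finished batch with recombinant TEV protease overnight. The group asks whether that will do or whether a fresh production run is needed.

Question 1. Digesting the finished vesicles is the essential step. Why is it reasonable to expect it to work?

Answer. The cleavage site faces the buffer, where freshly added, active enzyme can reach it. An intact band beforehand is exactly what should be seen, since the fusion has not yet met its protease. The technician should go ahead with the existing batch.

Question 2. When would incubation after purification be a poor plan, and does that apply here?

Answer. It fails when luminal cargo depends on a self-cleaving NS3 linker such as TimeSTAMP. Vesicles produced with asunaprevir hold that fusion almost entirely uncut, and washing followed by prolonged warming does not release it. In that system, one produces the vesicles without inhibitor and treats cleavage as settled at isolation. This group's construct has no enclosed protease that must become active. Its cleavage is driven from outside, so there is no reason to alter production.

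Question 3. How should the digestion be carried out and checked?

Answer. First, divide the batch into two equal portions in a neutral, isotonic buffer without detergent. Add TEV protease to one at the supplier's recommended ratio, and add enzyme storage buffer to the other. Incubate both overnight at 4 °C.

Next, sample each reaction before cleanup and blot for GFP. Free GFP runs near 27 kDa. Using unsaturated bands, calculate the cleaved fraction as free/(free + fusion). If much fusion remains, add more enzyme or extend the incubation, as with any ordinary digest.

Then pass both portions through size exclusion columns to separate the vesicles from protease and released GFP. Blot the vesicle fractions to confirm that GFP has gone from the treated portion while a vesicle marker remains. Finally, recount the particles and use equal numbers in the uptake experiment.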